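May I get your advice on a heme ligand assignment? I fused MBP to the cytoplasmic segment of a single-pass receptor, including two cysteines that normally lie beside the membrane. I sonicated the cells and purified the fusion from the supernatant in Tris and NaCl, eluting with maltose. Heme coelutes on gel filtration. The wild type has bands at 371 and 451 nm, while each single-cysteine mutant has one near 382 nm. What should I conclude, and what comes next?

Make a provisional two-thiolate assignment and confirm it by electron paramagnetic resonance. Comparing detergents matters when a fragment is extracted from membranes, because detergent can remove a ligand while leaving heme bound. Your fusion was purified as a soluble protein and never encountered detergent, so you can read its spectra as usual. The split Soret band suggests two thiolates, and its collapse in each mutant implicates both cysteines. Report this for the isolated segment, leaving open whether the two ligands come from the same subunit.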